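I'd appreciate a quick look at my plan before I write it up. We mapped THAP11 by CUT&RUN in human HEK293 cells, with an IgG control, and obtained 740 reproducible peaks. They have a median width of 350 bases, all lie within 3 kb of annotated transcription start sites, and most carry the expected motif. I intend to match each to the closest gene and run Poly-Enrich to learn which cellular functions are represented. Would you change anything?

All your peaks sit within 3 kb of start sites, which settles the assignment question. Closest-gene matching becomes unreliable when much of the binding is beyond 5 kb, where enhancers may bypass nearby genes. That calls for enhancer-target links, with native enhancer boundaries and a nearest-gene default for unlinked sites. Your peaks would count as promoter peaks under that scheme and receive exactly the same genes. Go ahead with Poly-Enrich using its nearest-start-site definition, and report the functions passing FDR < 0.05.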